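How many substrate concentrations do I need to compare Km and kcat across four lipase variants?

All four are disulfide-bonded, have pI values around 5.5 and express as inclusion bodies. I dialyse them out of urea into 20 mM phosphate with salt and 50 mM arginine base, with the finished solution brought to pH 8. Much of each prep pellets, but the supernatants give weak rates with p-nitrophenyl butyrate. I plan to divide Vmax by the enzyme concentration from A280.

Eight spanning Km is reasonable, but revisit refolding first: A280 counts misfolded lipase too, which deflates kcat. Left alone, your arginine would raise the bath to approximately pH 10–10.5, and neutralising it can sacrifice protection against aggregation.

Add the base to phosphate already at pH 8.0. Keep half untouched and return half to 8 with HCl. Unless your lipases are alkali-sensitive, dialyse a little of each variant against both in the cold. This effect is sparsely documented, so compare total activity under identical assay conditions, then prepare your kinetics material in the better buffer.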